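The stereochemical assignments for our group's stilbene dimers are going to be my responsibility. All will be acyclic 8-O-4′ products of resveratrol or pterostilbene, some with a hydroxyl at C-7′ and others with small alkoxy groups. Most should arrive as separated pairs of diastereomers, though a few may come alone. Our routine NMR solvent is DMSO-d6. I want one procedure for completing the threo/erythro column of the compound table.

A rushed table would call every coupling near 7 Hz threo, and would easily put erythro compounds under the wrong name. In DMSO-d6, both configurations give J(7′,8′) of about 6–7 Hz, perhaps through rotational averaging. Alcohols, butyl ethers and isobutyl ethers show practically no difference. Methyl and ethyl ethers favour threo by about half a hertz, and isopropyl ethers lean slightly the opposite way. ROE correlations can match too, so I'll build the table on carbon shifts.

First I'll sort the samples into true pairs, with the same skeleton and the same 7′ substituent. Partners will be run in DMSO-d6 under the same conditions and referenced the same way. This deserves the most care, because an offset between spectra can be as big as the isomer difference. For the same reason I won't set a numerical threshold, and any published shifts I consult must come from the same solvent.

Then I'll pick out C-7′ and C-8′ with HSQC and HMBC. Their order changes across the series. C-7′ is the upfield one in alcohols and isopropyl ethers, and the downfield one in methyl, ethyl, butyl and isobutyl ethers.

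Within each pair, I'll follow the literature in calling the member with both carbons downfield threo. For ethers, C-8′ is the better guide, with a gap near 1 ppm against 0.5 ppm at C-7′. For alcohols, I expect about 0.5 ppm at C-7′ and up to 1 ppm at C-8′.

Last, every pair gets proton spectra in acetone-d6. I'll read J from the H-8′ doublet to avoid hydroxyl splitting at H-7′. The resveratrol-derived alcohols give about 7 Hz for threo and 6 Hz for erythro there. Ethers and pterostilbene-containing alcohols may remain alike.

Pairs whose carbons and acetone couplings agree will be entered as assigned. Lone isomers, ties and conflicts will be entered as tentative and put down for a standard or crystallography.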